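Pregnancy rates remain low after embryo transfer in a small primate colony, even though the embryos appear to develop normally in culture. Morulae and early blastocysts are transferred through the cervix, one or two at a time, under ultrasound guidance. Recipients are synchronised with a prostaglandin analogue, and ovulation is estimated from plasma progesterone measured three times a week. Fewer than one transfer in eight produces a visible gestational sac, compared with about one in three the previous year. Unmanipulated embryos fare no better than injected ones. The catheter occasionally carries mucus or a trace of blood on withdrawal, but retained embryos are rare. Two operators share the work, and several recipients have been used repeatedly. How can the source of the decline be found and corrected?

The most likely source is the recipients or the transfer procedure. Equally poor results with unmanipulated embryos largely clear injection, although they do not clear culture. The quickest first step is to list both years' transfers by operator, recipient's previous transfers, estimated synchrony, catheter findings and media lot. Numbers will be small, so look for strong patterns and for anything that changed when the decline began.

Repeated recipient use is the leading suspect, because it worsens with time. Instrumentation can cause scarring or endometritis, and females that fail to conceive accumulate in the pool. If first-time recipients still do well, bring in proven breeders and retire those with two or three failures. Scan repeat recipients for uterine fluid or an irregular endometrium, with culture and treatment where indicated.

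Technique comes next. Blood suggests trauma, and mucus can displace embryos even when none are retained. If failures follow one operator or soiled catheters, have the operators watch each other and agree on one method. Clear the mucus, use an outer guide, avoid touching the fundus, and expel slowly in a minimal volume, around 2 µl in a marmoset-sized animal.

Synchrony is third. Sampling three times a week leaves ovulation uncertain by two or three days, which matters more if the assay or prostaglandin response has shifted. Confirm that progesterone falls after treatment, then monitor daily around expected ovulation, using ultrasound or urine to limit bleeding. Aim for a recipient level with the embryo or one to two days behind, and confirm a functioning corpus luteum before transfer.

If the decline is spread evenly across recipients and operators, suspect culture, since normal morphology does not guarantee viability. Independently check incubator temperature, gas and medium pH, and test the oil, media and catheters with a mouse embryo assay. Should that reveal nothing, transfer a few freshly recovered, naturally conceived embryos into proven recipients. Success points to embryo production, while continued failure points back to transfer.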